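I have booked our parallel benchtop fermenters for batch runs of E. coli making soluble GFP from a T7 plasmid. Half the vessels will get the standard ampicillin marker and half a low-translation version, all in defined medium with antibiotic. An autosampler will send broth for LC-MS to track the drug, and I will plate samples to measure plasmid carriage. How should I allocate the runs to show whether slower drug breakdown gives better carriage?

Assign vessels to induce each construct with no ampicillin, alongside those that receive it. That comparison tests your explanation, whereas more antibiotic runs or finer LC-MS curves cannot.

For BL21(DE3) making superfolder GFP from pET15b in LB, a weakened marker slows drug breakdown, yet improves carriage just as much when the drug is absent. Your fermenters and defined medium go beyond those conditions, so measure it there.

Inoculate each construct's paired vessels from a shared starter, and run uninduced cultures too. For broth and plates, choose concentrations that kill the empty host without reducing recovery of carriers. Sample through induction, because by the next day empty cells may dominate everywhere.

Express carriage as colonies on ampicillin agar over colonies on plain agar. Then calculate the low-translation version's lead over the standard in each medium. If the lead falls without ampicillin, conclude that selection plays a part. If it stays about the same, conclude that it does not require selection in the vessel, and report the breakdown curves as their own result.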